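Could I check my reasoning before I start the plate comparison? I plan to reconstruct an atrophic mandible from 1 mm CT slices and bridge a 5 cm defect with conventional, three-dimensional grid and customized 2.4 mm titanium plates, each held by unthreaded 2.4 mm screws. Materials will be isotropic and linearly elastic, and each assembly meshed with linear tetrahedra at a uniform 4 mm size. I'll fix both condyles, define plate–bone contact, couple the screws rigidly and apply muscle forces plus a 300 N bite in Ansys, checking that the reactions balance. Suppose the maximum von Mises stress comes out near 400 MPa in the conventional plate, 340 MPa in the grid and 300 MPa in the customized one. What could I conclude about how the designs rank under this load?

At face value, the customized plate wins, with peak stress 25% below the conventional plate and the grid in between. But those peaks will sit at screw holes and narrow bridges, and your 4 mm elements are larger than the 2.4 mm screws and plate thickness. Linear tetrahedra each carry constant stress and are too stiff in bending, so errors could easily exceed your 40–60 MPa gaps. Would they cancel? Not reliably, since each geometry meshes differently, and balanced reactions only confirm equilibrium. So you couldn't rank the designs yet. Use quadratic elements and refine locally until stresses settle within about 5%, reading them away from singularities at the rigid couplings.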